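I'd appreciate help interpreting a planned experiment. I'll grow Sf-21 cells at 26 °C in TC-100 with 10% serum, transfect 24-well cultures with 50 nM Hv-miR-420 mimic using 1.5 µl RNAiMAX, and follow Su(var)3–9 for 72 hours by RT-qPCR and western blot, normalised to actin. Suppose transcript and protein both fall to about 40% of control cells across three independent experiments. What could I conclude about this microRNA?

Lipid delivery of microRNA mimics was developed largely in mammalian cells at 37 °C. It relies on uptake, escape from endosomes and loading of the guide strand into an Argonaute. Lepidopteran cells often respond poorly to naked double-stranded RNA, but lipid carriers largely bypass that barrier, and Sf-21 cells have working small RNA machinery. Growth at 26 °C may slow the response, but 72 hours is reasonable. Poor delivery would also hide an effect, so it could not explain a 60% fall.

The method also assumes that a mimic behaves like the natural microRNA. Insects sort small RNAs between Ago1 and Ago2 partly by duplex structure, so a fully paired mimic may enter the siRNA pathway more than the native duplex does. Together with the high dose, this limits claims about natural function, although it does not undo the observed repression.

Finally, the comparison assumes that transfection itself leaves the target-to-actin ratio alone. Insect cells lack the vertebrate interferon response, and this lipid dose is ordinary, so a nonspecific 2.5-fold shift in both RNA and protein is unlikely in healthy cultures. Attributing the effect to the sequence nevertheless requires that the control cells receive an unrelated mimic at the same dose.

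With that control, the result would show that the Hv-miR-420 mimic reduces Su(var)3–9 expression in Sf-21 cells by about 60%, with the loss of transcript sufficient to account for the loss of protein. It would support negative regulation, without distinguishing direct binding from an indirect route. Direct targeting would need a reporter carrying the predicted Spodoptera site that loses repression when the site is mutated, and a natural role would need inhibition of the microRNA in cells that express it.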